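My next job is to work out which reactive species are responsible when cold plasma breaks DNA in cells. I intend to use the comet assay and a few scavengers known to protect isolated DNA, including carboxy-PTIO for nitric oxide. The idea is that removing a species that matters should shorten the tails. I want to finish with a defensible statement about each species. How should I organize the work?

I first need to know what each scavenger does to cells with the plasma off. Protecting isolated DNA doesn't make a reagent harmless to cells. Carboxy-PTIO shields plasmid almost fully at around 0.1 mM, yet embedded human lymphocytes reach about 60% visually scored damage when it is applied from a 1 mM stock in distilled water for 30 minutes at 37 °C. Adding plasma leaves them about there. If I looked only at exposed slides, I would see a poor protector and learn nothing about nitric oxide.

Labs don't all find the same thing, and in some other cells and assays this compound adds no damage or reduces it. My own system therefore has to supply the answer.

I'll start with unexposed cells in buffer, in each vehicle and in each scavenger, alongside a positive control to show that the assay detects breaks. Cells, dose, embedding and incubation will all match the exposure experiment.

Next I'll look at the raw scores. Vehicle above buffer means I must fix the vehicle. Scavenger above vehicle means the reagent adds damage. I won't subtract a high baseline, since a high, flat curve would collapse to zero and pass for perfect protection.

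If a reagent adds damage, my first attempt will be a lower concentration or a shorter incubation. There may be no setting that is both harmless and effective, so I'll repeat the unexposed control. I'll also confirm that the new dose still protects plasmid, which establishes its activity only on naked DNA.

Then I'll decide one scavenger at a time. Where the scavenger-only control is clean, I'll compare exposed cells with and without it and interpret protection normally. Where that control is high or missing, I'll write that the species' role in cells is undetermined.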